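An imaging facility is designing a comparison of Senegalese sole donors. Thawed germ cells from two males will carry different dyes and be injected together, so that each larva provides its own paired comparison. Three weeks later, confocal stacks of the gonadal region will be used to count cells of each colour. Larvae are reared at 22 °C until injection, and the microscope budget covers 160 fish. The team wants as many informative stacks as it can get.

The natural first choice is to inject the smallest workable larvae, trusting immature immunity to spare the cells and pairing to cancel any recipient effects. Following how a stack becomes informative shows why this falls short.

A fish contributes a colour comparison only if donor cells have lodged in its gonadal region. If that happens with probability p, then imaging N fish gives about N × p informative stacks. Pairing cannot rescue an empty gonad, and the budget fixes N, so the design must raise p.

That probability depends on stage at injection. It is around a quarter when metamorphosis is starting, but about a tenth or lower in younger pelagic larvae and in those completing the change. For 160 fish, the expectation is thus roughly 40 useful stacks with good timing, and fewer than 20 otherwise.

It follows that the team should aim for day 10, examine larvae each day beforehand, and inject those near 5.2 mm that have just begun metamorphosis and have not fully settled. These rates are provisional and their mechanism is unsettled, so a small first batch should confirm p before the remaining microscope time is spent.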